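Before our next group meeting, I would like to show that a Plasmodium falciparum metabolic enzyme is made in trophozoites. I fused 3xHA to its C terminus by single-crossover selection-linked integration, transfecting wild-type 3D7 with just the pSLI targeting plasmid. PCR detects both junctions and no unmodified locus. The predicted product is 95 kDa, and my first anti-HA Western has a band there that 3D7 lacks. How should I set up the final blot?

Your comparison with 3D7 is appropriate. It would fall short in a line edited with 3xHA-tagged Cas9, where leftover enzyme can give a signal at 168 kDa and an apparent breakdown product around 95 kDa, both missing from the parent. Such lines need an additional Cas9-expressing control. Yours was made by single-crossover integration and never received Cas9, so proceed with a standard expression blot.

1. Grow synchronised cultures of the tagged line and 3D7 side by side. Collect trophozoites of the same age, and use Giemsa smears to confirm stage and parasitaemia.

2. Lyse the red cells with saponin and wash the pellets in cold PBS containing protease inhibitors until the supernatant is clear.

3. Dissolve the pellets in reducing SDS sample buffer, heat them and spin out debris. Handle both lines identically.

4. Run equal parasite equivalents next to a size ladder on a gel that resolves well around 100 kDa. After transfer, stain for total protein to check that the lanes are comparable.

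5. Block the membrane and apply anti-HA under the conditions that worked before. Also detect a parasite loading control such as aldolase, so that the empty parental lane cannot be blamed on missing material.

6. Capture the full membrane without saturating the bands. If your construct joins the selection marker through a skip peptide, incomplete skipping may add a larger band, whose expected size you can calculate from the map.

7. Repeat from an independent harvest, and present the blot alongside the integration PCR.

A reproducible band near 95 kDa in the integrated line, absent from equally loaded 3D7, supports the conclusion that the tagged enzyme is expressed in trophozoites. You can label it that way on your slide.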